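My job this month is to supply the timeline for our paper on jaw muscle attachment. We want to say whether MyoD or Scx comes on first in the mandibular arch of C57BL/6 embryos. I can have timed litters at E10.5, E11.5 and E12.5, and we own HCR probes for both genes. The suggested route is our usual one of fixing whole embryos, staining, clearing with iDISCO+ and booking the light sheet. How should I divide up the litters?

Most of these embryos need to be frozen unfixed, and I have to arrange that before dissection day.

The usual route shows jaw MyoD at E11.5 and jaw Scx by E12.5, which invites a tidy story with MyoD in the lead. But low Scx is already in the facial mesenchyme at E11.5, and fresh-frozen sections show it under the confocal. The apparent one-day gap therefore can't support an order. My instinct would be to add probe and check another tissue, but going from 4 to 8 pmol gives obvious rib and limb Scx and still leaves the jaw empty. Which part of the procedure is responsible remains an open question, so I'll adopt the section workflow in full.

First, I'll embed embryos from all three ages in OCT with no fixation and freeze them. The younger two ages matter most, because those are where a whole mount would tempt me to write "absent."

Second, I'll cryosection through the mandibular arch, keeping the slides in order and reserving neighbors for no-probe controls.

Third, I'll do HCR for both genes directly on the slides. Dating Scx on sections and MyoD in whole mounts would mix a difference in method into the comparison.

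Fourth, I'll take confocal images without clearing. Dim signal has to rise above the no-probe slide at the same settings, and I'll use anatomical landmarks to make sure it is mandibular. Scx elsewhere in the face doesn't date the jaw.

Fifth, I'll list each gene's earliest detection and how it was obtained. If both first appear at E11.5, I'll leave the order unresolved and collect between E10.5 and E11.5. If both are already present at E10.5, I'll write "at or before E10.5" and go younger.

I'll keep a few E12.5 embryos for the three-dimensional overview and book the cryostat for the rest.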